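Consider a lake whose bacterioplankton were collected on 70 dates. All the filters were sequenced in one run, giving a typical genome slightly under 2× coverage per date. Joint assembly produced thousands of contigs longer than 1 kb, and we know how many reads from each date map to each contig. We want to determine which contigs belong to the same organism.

Reads arrive approximately at random, so contig i from genome k has a Poisson count x_ij on date j, with mean b_i c_kj. Here b_i captures length and shared biases, while c_kj captures abundance and sequencing effort.

Small means often yield zeros. Taking logarithms then requires pseudocounts, and the results fit Gaussian clusters poorly. Tools such as CONCOCT are therefore better served by fewer, deeper samples, kept separate.

Instead, condition on the contig's total. Independent Poisson counts become multinomial, with proportions a_kj = c_kj / Σ_t c_kt. The factor b_i cancels, zeros need no correction, and each date adds evidence.

With mixing weights π_k, Bayes' rule gives memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Maximizing the expected log likelihood gives π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij. Start from cosine-distance clusters of read-rich contigs, alternate these normalized updates until stable, and assign contigs by largest membership. Select the cluster number by BIC.

Genomes with proportional abundances share the same proportions and remain indistinguishable. Practical gains have been inconsistent, so compare binners on a simulated lake community at your depth.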